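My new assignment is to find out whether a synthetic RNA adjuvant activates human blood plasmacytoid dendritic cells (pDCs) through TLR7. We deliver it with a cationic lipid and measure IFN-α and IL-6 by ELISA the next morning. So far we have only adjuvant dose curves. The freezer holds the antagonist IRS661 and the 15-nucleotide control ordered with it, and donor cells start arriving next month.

The tube I need to think about is the control. Although called inactive, that 15-mer can make mouse pDCs release IL-6 and IFN-α at 1 µM without any agonist. It can also add to agonist-driven IL-6 while barely moving agonist-driven IFN-α. A quick interferon check could therefore pass it, and the inflated IL-6 reference would make IRS661 look too effective. The evidence comes from one laboratory and does not establish the same behavior in human cells, so my own wells must settle what is inert here.

First, I will order a scramble of IRS661, a fully phosphorothioated 20-mer with the same base composition. It must lose the 5′ inhibitory motif without gaining CpG dinucleotides or guanine runs. Unless I find one already tested, I will screen two.

Second, I will use scramble and antagonist at 1 µM each. Any increase means validating again, since the backbone itself may inhibit at higher doses.

Third, I will cross vehicle, scramble and IRS661 with medium, lipid alone and complexed adjuvant. I must keep the adjuvant-free wells even if cells are scarce, because they expose stimulation by the oligo itself.

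Fourth, I will measure both cytokines in all nine conditions.

Fifth, I will accept the scramble only if it stays at baseline without adjuvant and matches vehicle with it. Across donors, the stimulated scramble-to-vehicle ratio should be near one, with uncertainty much smaller than the inhibition I hope to detect. If it stimulates, I will replace it. If it inhibits, I will lower both oligo doses together.

Finally, I will subtract the unstimulated vehicle baseline from each response and calculate inhibition as 1 − (IRS661 response / vehicle response). I will then repeat this with the scramble as the denominator. If the answers disagree, the control is shaping my conclusion about the adjuvant.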